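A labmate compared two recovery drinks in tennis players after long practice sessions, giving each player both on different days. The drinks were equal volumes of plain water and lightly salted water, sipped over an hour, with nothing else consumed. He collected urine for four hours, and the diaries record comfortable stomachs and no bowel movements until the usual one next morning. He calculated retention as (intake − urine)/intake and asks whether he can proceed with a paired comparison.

Neither drink contains carbohydrate, and their water content is matched. Urine-based retention becomes misleading when a concentrated drink, such as sweetened milk after hard exercise, leaves unabsorbed sugar in the bowel and sends extra water out in stool. Here there is no sugar to malabsorb, and the diaries give no sign of bowel losses during recovery.

His calculation is suitable for comparing these drinks. He should go ahead, subtract each player's retention with plain water from their retention with salted water, and report the mean difference with its confidence interval.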